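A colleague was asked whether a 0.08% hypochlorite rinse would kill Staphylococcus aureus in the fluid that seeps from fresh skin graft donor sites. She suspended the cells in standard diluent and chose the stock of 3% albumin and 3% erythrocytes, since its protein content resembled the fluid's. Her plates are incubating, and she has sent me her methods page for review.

This design could reject a useful rinse. Chlorine loss depends more on the load's composition than on total protein, and erythrocytes may quench it excessively. Switching to low albumin alone would exaggerate killing, probably because exudate's reactive peptides are missing.

Repeat with cells suspended in broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride. Combine suspension, 3 g/L albumin and rinse at 1:1:8, leaving 2 g/L peptone and 0.3 g/L albumin. This better resembles equally diluted acute exudate, although support is slim, so confirm with pooled wound fluid.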